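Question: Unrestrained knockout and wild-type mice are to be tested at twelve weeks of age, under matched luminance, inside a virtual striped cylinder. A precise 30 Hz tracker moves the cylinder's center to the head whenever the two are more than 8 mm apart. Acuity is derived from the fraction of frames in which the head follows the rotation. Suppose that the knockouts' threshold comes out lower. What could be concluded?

Model answer: The subject's movements cause abrupt changes in its surroundings. If those changes elicit further movement, subject and apparatus can sustain an oscillation that competes with the behavior being measured.

Here, every jump of the center suddenly magnifies some stripes. This can startle a mouse, probably as a looming object would, sending its head past the 8 mm limit again. Fewer frames would then count as following. The knockouts might have poorer vision, but they might simply be more easily startled, so a visual deficit is not established.

To separate these, replace the dead zone with deliberately gradual recentering, initially a 20-frame average applied only to the center. Examine head and center logs from live mice of both genotypes, and prolong the averaging until jumps and jerks no longer perpetuate one another. Then repeat the comparison with that single setting.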